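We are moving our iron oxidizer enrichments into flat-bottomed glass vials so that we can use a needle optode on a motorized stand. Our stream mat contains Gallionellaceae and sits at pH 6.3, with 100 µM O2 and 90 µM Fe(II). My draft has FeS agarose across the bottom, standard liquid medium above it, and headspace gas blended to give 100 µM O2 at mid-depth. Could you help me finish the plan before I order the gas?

Hold off on the gas and change the vial floor first. Cells become weighted with oxides and settle, whatever the vessel. Your optode could read perfectly at mid-depth while the culture lies on FeS with almost no oxygen.

1. Cover the floor with plain 0.5% agarose medium and let it set.
2. Autoclave a 1:1 mixture of FeS suspension and medium with 1.3% agarose. Set it against one wall with the vial tilted, leaving a shelf of exposed base.
3. Add agarose-free medium reproducing the stream's Na, K, Mg, Ca, pH and alkalinity.
4. Begin with air overhead. A leaner blend would probably leave the bottom short of oxygen.
5. Lower the optode to the shelf, and sample there for colorimetric Fe(II). Follow sterile vials for two weeks, aiming for 100 µM O2 and 90 µM Fe(II).

Volumes that work in narrow tubes may not suit your vials, so try several plug sizes and liquid depths. Inoculate the closest match with diluted mat, and collect the shelf deposit for qPCR after 14 days in darkness at stream temperature.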